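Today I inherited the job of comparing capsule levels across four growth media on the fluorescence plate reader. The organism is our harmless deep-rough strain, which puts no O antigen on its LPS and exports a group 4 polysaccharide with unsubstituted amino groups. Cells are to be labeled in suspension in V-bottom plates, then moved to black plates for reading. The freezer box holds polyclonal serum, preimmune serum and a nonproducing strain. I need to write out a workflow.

Most people would begin by rinsing off the media and labeling the cells alive, keeping aldehydes away from those amino groups. But every spin and resuspension could pull off loose capsule, leaving me with dim, scattered wells that mostly reflect my pipetting. A final fix would come after the loss.

So I will fix at harvest. Each culture gets one gentle pelleting, no rinse, and a night of agitation at room temperature in 0.5% formalin in PBS, at 2 × 10^7 cells/mL. I must drain the medium carefully and omit Tris, glycine and BSA so that the formaldehyde isn't wasted. Washing and antibodies can follow in the morning. The amino groups should actually work for me, probably forming cross-links that hold the capsule on, and polyclonal recognition can withstand that.

I am extrapolating from flow cytometry on one polymer, so my first plate will pair fixed and live aliquots from several cultures. I want stronger, tighter readings with the nonproducer and preimmune wells still at background. If fixed wells are dimmer, I will cut the time.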